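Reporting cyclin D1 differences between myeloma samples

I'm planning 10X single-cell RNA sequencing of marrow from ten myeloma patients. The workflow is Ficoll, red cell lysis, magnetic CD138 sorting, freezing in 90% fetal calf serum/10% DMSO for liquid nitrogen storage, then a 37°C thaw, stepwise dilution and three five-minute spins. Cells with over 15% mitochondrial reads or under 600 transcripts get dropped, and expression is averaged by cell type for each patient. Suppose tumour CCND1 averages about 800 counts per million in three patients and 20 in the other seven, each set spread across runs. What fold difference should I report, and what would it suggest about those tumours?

Dividing 800 by 20 gives me 40, so I want to know whether any handling step could manufacture a gap that large. Ficoll, red cell lysis and spins can lose or stress cells, while CD138 beads favour cells that retain that marker. Sorting before freezing avoids the problem of CD138 loss on thawing. Serum, DMSO and warming can induce stress genes, and the filters remove the most damaged cells. These steps might shift an ordinary transcript by tens of percent, or roughly twofold, but frozen cells are not growing in that serum, and the thaw is brief. With shared handling and both groups spread across runs, I see no credible route to a fortyfold CCND1 split.

Next I consider the denominator. Immunoglobulin transcripts take a large and variable share of plasma cell RNA, so they can shift counts per million for everything else, perhaps by twofold. Recalculating without them could refine the ratio, but should preserve the two groups.

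The low value is also less precise in biological terms. At 20 counts per million, a cell with 5,000 transcripts yields only 0.1 CCND1 counts on average. Averaging many cells handles that sparsity, although background RNA or admixed normal plasma cells could affect the exact baseline. Neither would explain the high group.

I would report approximately 40-fold higher mean tumour CCND1 expression in the three patients than in the other seven, a log2 difference of about 5.3, and show all ten patient values. This most likely marks t(11;14), which places CCND1 under immunoglobulin heavy-chain enhancer control. Three in ten is compatible with its usual frequency of roughly 15–20%, and extra copies of chromosome 11 generally produce a more modest rise. I would confirm with IGH::CCND1 FISH, and would not infer faster proliferation from this expression alone.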